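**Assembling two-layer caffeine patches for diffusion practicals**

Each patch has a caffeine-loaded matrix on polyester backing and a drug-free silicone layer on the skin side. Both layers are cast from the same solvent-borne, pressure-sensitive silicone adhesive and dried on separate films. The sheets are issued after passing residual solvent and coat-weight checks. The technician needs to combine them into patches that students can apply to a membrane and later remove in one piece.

1. Confirm the materials on the labels. Precured silicone gel can separate from an acrylic matrix, so that combination needs liquid coating and curing in place. Here both layers are the same pressure-sensitive adhesive, so ordinary lamination is appropriate.
2. Bring the tacky faces together from one edge, so that air can escape.
3. Roll with firm, even pressure, which bonds these matching layers without a curing step.
4. Cut the patches and peel one from a test plate as the routine check on assembly.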